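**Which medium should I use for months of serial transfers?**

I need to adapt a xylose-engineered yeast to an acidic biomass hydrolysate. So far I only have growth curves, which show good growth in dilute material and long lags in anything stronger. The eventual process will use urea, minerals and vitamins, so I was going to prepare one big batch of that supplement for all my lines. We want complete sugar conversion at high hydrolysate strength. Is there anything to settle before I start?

Yes, put most of your lines, say four of six, on 10 g/L yeast extract, and keep the rest on your process supplement.

Xylose is eaten last, after the hexoses and acetate. A lean culture may quit before getting there, so months of transfers can improve tolerance with little selection for xylose use. Well-fed cultures grow through that last phase, and some of their descendants still do so on urea and minerals.

Begin around 10-20% hydrolysate, buffered with 50 mM potassium hydrogen phthalate. Supply 20 g/L extra xylose below 30% strength, then 10 g/L up to 50%. Reseed at OD600 0.1 or less, since crowded cells can ride out inhibitors unadapted. Transfer at the plateau, checking that xylose has gone, and step toward 90% whenever lag and final density stop improving.

Finally, test clones from all lines in strong hydrolysate with the cheap supplement, where some will fail. Choose on leftover xylose and biomass, with lag secondary.

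This rests on limited evidence, so assay your mineral flasks. If they already clear the xylose, you may not need extract.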